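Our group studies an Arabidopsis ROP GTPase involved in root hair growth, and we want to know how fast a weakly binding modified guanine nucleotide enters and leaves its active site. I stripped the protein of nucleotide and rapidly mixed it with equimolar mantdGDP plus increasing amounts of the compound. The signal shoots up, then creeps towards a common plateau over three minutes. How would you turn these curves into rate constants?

Most people would start by fitting two competing binding reactions, taking the creep as the compound making way for probe. That works only if the protein has no slow phase of its own. With KRas, roughly a quarter can behave as though it must slowly convert before binding. This interpretation rests on fitting, and your ROP needs its own test.

Mix the same batch with probe alone, at unchanged concentrations and Mg²⁺, and watch for all three minutes. Fit a single binding step by numerical integration. Equimolar reactants always finish gradually, so what matters is a rise that this fit cannot follow.

If there is none, keep the simple model. Otherwise, add a non-binding form that exchanges reversibly with competent protein, with both at equilibrium at time zero. Without it, expect too high an on-rate for your compound and, if conversion is the slower process, too low an off-rate.

Finally, fit the probe-only and compound curves jointly, fixing the probe's off-rate at a separately determined value. Accept the constants only if they describe every curve.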